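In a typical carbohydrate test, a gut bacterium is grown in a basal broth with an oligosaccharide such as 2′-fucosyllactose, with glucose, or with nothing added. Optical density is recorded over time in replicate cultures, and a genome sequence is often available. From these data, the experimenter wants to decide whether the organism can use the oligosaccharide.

Run two basal media, including yeast-Casitone, and measure sugar disappearance in each. The reason is that extra growth requires both capability and permissive conditions, so its absence cannot identify which is missing. Glucose cannot decide this, since it bypasses the oligosaccharide machinery. Reinforced Clostridial Medium can mask use, though evidence beyond one species is lacking.

Accordingly, depletion plus extra growth or fermentation in either medium counts as use. An enzyme must also reach its substrate. Before adding media, therefore, check for GH95 fucosidase secretion and a fucosyllactose transporter. With neither, GH95 does not suggest masking.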